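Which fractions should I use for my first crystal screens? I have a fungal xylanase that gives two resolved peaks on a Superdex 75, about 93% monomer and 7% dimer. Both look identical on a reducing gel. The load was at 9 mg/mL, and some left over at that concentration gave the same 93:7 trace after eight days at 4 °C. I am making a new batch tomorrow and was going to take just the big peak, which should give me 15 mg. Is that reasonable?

Yes, pool the monomer peak, concentrate it and set your screens as usual. Leave out the valley fractions so that you carry over as little dimer as possible.

A small dimer peak deserves more effort when the first run catches a protein that is still slowly equilibrating. In that situation, a few days in the cold at several mg/mL can make the dimer the larger peak. You would then age part of the batch, repeat the column and screen each form straight away, since perhaps only one would crystallize, and only when newly separated.

Your leftover load has already answered that question. It sat concentrated for eight days and the ratio did not move. There is no growing supply of dimer to wait for, and holding back half the batch would only cost you time and protein.

Start at around 10 mg/mL if it stays soluble, spin the sample before dispensing, and flash-freeze the excess in small aliquots. You can freeze the dimer fractions separately as a fallback, but your plan is sound.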